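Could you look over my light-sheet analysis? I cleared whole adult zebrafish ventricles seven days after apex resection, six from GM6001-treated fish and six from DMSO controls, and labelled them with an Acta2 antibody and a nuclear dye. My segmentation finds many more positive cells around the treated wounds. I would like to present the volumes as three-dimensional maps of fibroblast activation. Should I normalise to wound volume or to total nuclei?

With either denominator, your map could assign nearly all the added signal to the wrong cells. The interstitial Acta2+ cells that accumulate under GM6001 lack a col1a2 fibroblast reporter. Meanwhile, fibroblasts responding to resection induce postnb and fn1a/b without detectably raising acta2, so your map would miss them.

Repeat the imaging in col1a2 reporter fish, covering uninjured hearts and both treatments at days three and seven. Add a fli1a label to separate endocardium, which also transcribes col1a2. Use vascular smooth muscle to verify staining, then mask the vessels. Classify about 650 cells per heart for reporter and Acta2 in single optical planes, since projections create false overlap. Calculate double-positive cells divided by all Acta2+ cells. This should be close to zero, although that expectation rests on one reporter, so check with a second fibroblast marker.

Build the activation map from fibroblast density and postnb and fn1a/b signal inside fibroblasts. Caption your existing volumes "interstitial Acta2+ cells of undetermined identity", explain why they do not show activation, and leave out "myofibroblast-like".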